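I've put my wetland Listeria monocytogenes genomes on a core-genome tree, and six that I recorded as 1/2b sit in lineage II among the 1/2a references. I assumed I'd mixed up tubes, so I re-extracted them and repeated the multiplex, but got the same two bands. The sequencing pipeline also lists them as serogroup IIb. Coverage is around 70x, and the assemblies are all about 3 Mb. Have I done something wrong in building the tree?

Probably not. Your tree is most likely right, and these six are 1/2a. Some 1/2a strains, particularly from water, have lost lmo0737 and gained ORF2819 (LMOf2365_2059) while keeping their antigens. That leaves just prs and ORF2819, the IIb pattern, whereas true 1/2b belongs to lineage I. The repeat PCR and the pipeline look for the same genes, so neither can expose the error. Your repeat result and normal assembly sizes also argue against swaps or mixed cultures.

Three checks should settle it:

- Run seven-gene MLST and look up the types in BIGSdb-Lm at the Institut Pasteur. A lineage II assignment confirms the placement independently of your tree. Only if they come back as lineage I would I revisit the tip labels and alignment.
- Search the assemblies for ORF2819 and lmo0737, and compare those regions with lineage I and II references. ORF2819 at normal read depth, within otherwise lineage II sequence, supports horizontal transfer. Map the reads to confirm that lmo0737 is absent.
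- See whether the six cluster together, which would suggest one inherited event.

Keep them in the analysis, recorded as "1/2a inferred from core genome, PCR profile IIb" with their sequence types. For serological confirmation, send one of each sequence type to a reference laboratory for full O and H agglutination, since only the H antigens separate 1/2a from 1/2b.

Check the sequence types of your other IIb isolates too. ST782 is a lineage I 4b clone that lacks ORF2110 and gives the same two bands.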